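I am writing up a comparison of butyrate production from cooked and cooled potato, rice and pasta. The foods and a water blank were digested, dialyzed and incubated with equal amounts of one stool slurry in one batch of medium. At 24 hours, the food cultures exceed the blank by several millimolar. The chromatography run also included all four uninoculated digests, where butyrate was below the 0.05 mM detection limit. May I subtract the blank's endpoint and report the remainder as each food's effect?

Butyrate at the end of a culture is whatever was there initially, plus what microbes made, minus what they used. Subtracting a blank misleads when a food digest retains acid through dialysis and gives its culture a head start. Your digests all contained less than 0.05 mM before dilution, and the medium and slurry were shared, so any starting difference is negligible beside several millimolar.

Go ahead and subtract the mean blank endpoint from each food's mean. Report the result as net butyrate production relative to the blank, with its uncertainty across replicates.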